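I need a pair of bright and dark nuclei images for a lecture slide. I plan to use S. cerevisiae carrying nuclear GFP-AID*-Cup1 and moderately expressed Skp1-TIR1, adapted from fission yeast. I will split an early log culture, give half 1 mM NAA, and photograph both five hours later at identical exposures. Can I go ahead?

You are using an upgrade from another species, and those do not always remain upgrades. This one is slower in budding yeast, for reasons still unknown: nuclear reporter takes about two hours to disappear, compared with about 20 minutes under plain TIR1. Anyone sampling early on the assumption that the fusion is faster would find nuclei still lit.

Your strain will probably show that delay, but your only photograph comes about three hours after clearance, and you are making no claim about rate. The fusion also preserves the untreated signal, which plain TIR1 would reduce by around 30%. Keep your strain and timing, and take the pictures as planned.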